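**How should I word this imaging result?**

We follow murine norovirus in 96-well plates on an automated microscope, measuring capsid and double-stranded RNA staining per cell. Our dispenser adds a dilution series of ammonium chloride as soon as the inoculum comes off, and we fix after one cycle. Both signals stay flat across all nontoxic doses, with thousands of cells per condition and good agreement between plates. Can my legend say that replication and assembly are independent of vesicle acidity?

**Accepted answer**

Not yet. Your plate varies the dose, but every well shares one start time. A concentration that looks inert when present all along can strongly suppress RNA, capsids and infectivity if it first arrives while the virus is multiplying exponentially. Imaging more cells cannot reveal that.

Give the next plate a time axis:

1. Synchronize infection and sample untreated wells to find when RNA and titer climb.
2. Choose one neutralizing, nontoxic dose. Assign wells to receive it just after adsorption, before the climb, halfway up, at the top or on the plateau. **This is the change that matters most.** Keep the gaps short, because sensitivity can disappear within a sixth of a cycle.
3. Give controls identical medium changes and stop all wells together. Keep unfixed companions for titer and RNA, and compute log10(treated/control) for each start. Collect extra wells at each addition to tell stalled accumulation from loss.
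4. Examine entry separately by binding virus in the cold, warming briefly with drug and washing. Slow entry can cause a lag that your endpoint misses.
5. If a window appears, image its replication sites, separate empty and full capsids on gradients, and check any maturation cleavage on gels. Measure viral translation and include a replication inhibitor before blaming assembly, since less protein also means fewer capsids.
6. Image a vesicle pH probe in live wells during that window, under both long and fresh exposure. Acidity returning only with long exposure would suggest that cells compensate. Repeat the series with bafilomycin too.

The reversal is documented for just one virus, cell line and drug, and it could reflect either adaptation or injury from a sudden pH shift. Your virus may not show it. For now, write "Endpoint staining was unchanged under continuous treatment." Claim independence only if the staggered wells are also unaffected while their vesicles are demonstrably neutralized.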